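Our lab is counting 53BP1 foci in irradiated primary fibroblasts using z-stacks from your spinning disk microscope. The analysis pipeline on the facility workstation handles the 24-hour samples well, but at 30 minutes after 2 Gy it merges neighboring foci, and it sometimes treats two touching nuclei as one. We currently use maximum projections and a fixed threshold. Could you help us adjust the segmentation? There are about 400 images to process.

I'd switch to 3D spot detection, since projection merges foci at different depths and a fixed threshold fuses close neighbors. Try a Laplacian of Gaussian detector, such as TrackMate's in Fiji, starting at a diameter of 0.5 to 0.7 µm with the correct voxel dimensions.

Segment nuclei separately on the DAPI projection using Cellpose or StarDist, or a distance transform watershed if few touch. Exclude edge nuclei and assign spots to each mask.

Tune against hand counts of about 30 nuclei spanning unirradiated, 30-minute and 24-hour samples, expecting roughly 20 to 40 foci early on. Then lock the settings and batch all 400 images, including the 24-hour set, saving overlays for checking. If foci still merge, try deconvolution, or report integrated focus intensity alongside the counts.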